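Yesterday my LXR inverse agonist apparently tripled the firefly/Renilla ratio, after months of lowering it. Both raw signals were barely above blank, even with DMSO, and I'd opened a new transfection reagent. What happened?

Most likely the transfection failed, and the tripling is noise. With both signals near blank, a small wobble in Renilla can swing the ratio severalfold. The DMSO wells were low too, so this plate says nothing about your compound.

I'd consider three causes, in this order:

- The new transfection reagent may need different conditions, or be a bad or mishandled lot. Check its protocol, form complexes in serum-free medium, and try 2, 3 and 4 µL per µg DNA.
- The cells or DNA may have been poor that day. Use a proven plasmid prep and healthy cells at 70 to 80% confluence, and reduce the reagent if they round up or detach.
- Lysis or detection may have failed. Make fresh substrates and check the reader settings.

To separate these, transfect your usual reporters with the old and new reagents side by side, adding GFP wells to inspect at 24 hours. Poor GFP with only the new reagent implicates it, poor GFP with both suggests cells or DNA, and good GFP without luminescence points to detection or the reporter preps. If no old reagent remains, borrow a working tube, and request a replacement if titration doesn't help.

Log yesterday's plate as a technical failure, and repeat once DMSO wells are back to their usual counts, at least tenfold above blank in both channels.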